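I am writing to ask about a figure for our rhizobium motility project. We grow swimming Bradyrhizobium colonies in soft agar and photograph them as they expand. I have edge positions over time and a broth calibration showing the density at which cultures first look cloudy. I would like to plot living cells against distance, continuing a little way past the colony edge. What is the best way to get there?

A quick curve that starts at your broth threshold and decays exponentially could be about 100-fold too low a few millimetres out. It would suggest around 10⁵ CFU/ml where clear agar can contain 10⁷, and gaps between colonies can reach 10⁸. Broth visibility does not calibrate a thin, hazy gel, and edge speed need not reveal how far the leading swimmers have gone.

Build the figure from counts. Run a pilot outward to the detection limit, then sample several measured distances, the edge and the centre, moving inward. Include agar from a plate that was never inoculated.

Mix 100 µl of agar with 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and revortex. Plate three 20 µl drops at each total dilution from 10⁻² to 10⁻⁶, or to 10⁻⁸ where cloudy. About five days later, calculate CFU/ml as mean colonies ÷ (0.02 × total dilution).

My figures are guides for one B. diazoefficiens strain in 0.35% agar at about ten days. Your pilot must establish your own levels and the tail's shape.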